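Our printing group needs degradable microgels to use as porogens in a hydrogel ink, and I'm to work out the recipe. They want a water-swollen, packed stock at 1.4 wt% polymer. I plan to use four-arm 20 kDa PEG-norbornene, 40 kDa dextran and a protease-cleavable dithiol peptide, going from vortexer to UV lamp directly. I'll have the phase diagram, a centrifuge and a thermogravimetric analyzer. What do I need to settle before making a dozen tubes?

The main thing to settle is overall PEG. It's tempting to treat each porogen as a droplet of equilibrium PEG-rich phase and choose an endpoint, but pellets made this way don't follow that number. Their polymer content goes up linearly with the PEG in the whole tube. My target sits within the usual 1–2 wt% or so, which includes water between particles. Doubling PEG adds only about half, so I need both a slope and an intercept.

First, I'll weigh out 2.2, 3.5 and 5.3 wt% PEG with 32.48, 30.97 and 28.88% dextran, respectively. All three are two-phase mixtures.

Second, I'll fix the chemistry at 5 mM LAP in PBS and a thiol:norbornene ratio of 0.75. I'll use the actual cleavable peptide from the start. If the printers later want another linker or ratio to tune degradation, I'll redo the calibration.

Third, I'll vortex flat out for 1–2 minutes and illuminate for 180 seconds at 365 nm and 50 mW/cm². A dozen tubes could easily form a queue at the lamp. The middle recipe tolerates about 20 minutes, but by 35 its content is roughly 50% higher, and after an hour there may be almost nothing to collect. I'll mix a tube only when the lamp is free.

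Fourth, I'll wash, leave the particles in deionized water overnight, and centrifuge each batch for an hour at 20,000 rcf. The pellets get another night to recover before decanting.

Fifth, I'll calculate content as the mass lost between about 350 and 425 °C over the wet sample mass, and regress it on overall PEG.

Then I'll solve that line for 1.4 wt%, interpolate the dextran between the neighboring recipes, and run all twelve tubes on the same short mixing-to-light schedule.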